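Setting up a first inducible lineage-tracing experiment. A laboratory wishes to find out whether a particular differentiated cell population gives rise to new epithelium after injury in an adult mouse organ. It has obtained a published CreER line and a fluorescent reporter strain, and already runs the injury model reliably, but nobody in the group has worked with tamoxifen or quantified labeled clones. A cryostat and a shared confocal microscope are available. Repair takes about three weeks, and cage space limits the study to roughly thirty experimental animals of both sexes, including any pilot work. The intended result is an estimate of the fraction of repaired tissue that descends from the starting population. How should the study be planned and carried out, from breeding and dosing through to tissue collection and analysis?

Label the cells, let the tamoxifen clear, then injure, and compare labeling after repair with labeling just before injury. Cross CreER carriers to homozygous reporter mice so that experimental animals have one copy of each, and start at eight to ten weeks old, balancing sexes across groups.

Spend six mice on a pilot comparing one and three to five daily doses of tamoxifen at 75 mg/kg intraperitoneally. Dissolve it at 20 mg/ml in corn oil at 37°C, protected from light, and monitor weight. Gavage is better if the injury involves abdominal surgery. Costain for differentiated and progenitor markers, and choose the strongest regimen that remains specific, because a few labeled progenitors could account for much of the repair.

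Allocate the remaining 24 as five for the preinjury baseline, ten injured, five uninjured but collected alongside them, and four injured after oil alone. The last group, housed separately, reveals recombination without tamoxifen. Wait three weeks between the final dose and injury, since lingering drug can label cells that switch on the driver after damage.

Collect three weeks after injury. Fix in 4% paraformaldehyde at 4°C for about four hours, longer for large pieces, sink in 30% sucrose, embed in OCT, and cut 10 µm sections at regular intervals. Stain for nuclei, an epithelial marker and mature cell types, using an antibody against the reporter if it is dim. Giving EdU during peak proliferation helps locate repaired regions once they look normal.

Choose fields without viewing the reporter channel, keep confocal settings fixed, and count roughly 1,000 to 2,000 epithelial cells per mouse on coded images. Report the labeled fraction of repaired epithelium with a confidence interval, treating each mouse as one replicate. Also give that fraction divided by baseline labeling efficiency: 30% labeling after 75% efficiency suggests a 40% contribution, provided labeled cells are representative. Clone counting requires sparse or multicolor labeling and is only needed to learn what individual cells produce.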